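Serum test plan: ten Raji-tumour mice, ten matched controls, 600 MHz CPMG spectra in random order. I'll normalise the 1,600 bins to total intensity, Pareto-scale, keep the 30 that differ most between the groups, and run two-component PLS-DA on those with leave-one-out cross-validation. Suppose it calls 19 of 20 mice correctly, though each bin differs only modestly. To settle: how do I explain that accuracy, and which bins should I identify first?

Let's walk from the mouse to the score and ask what else each step does. Anaesthesia and clotting time can shift glucose and lactate, while CPMG suppresses protein signals along with those of bound metabolites. Total-intensity normalisation then spreads any large lipid or glucose change across all the other bins. With matched handling, these effects needn't create a group difference, although normalisation could mislead us about which bins really moved.

Now we reach the innocent-looking step of keeping 30 bins. It reduces the data, but it also writes every mouse's label into the choice of variables. When we later leave a mouse out, that mouse has already helped select bins in which it resembles its own group. Cross-validation tests the PLS-DA fit while leaving the selection untested.

How large is that effect? If we had 1,600 independent bins of pure noise and ten mice per group, the best 30 would differ by roughly 1.2 standard deviations or more through chance alone. Each would show overlapping groups, but together they would separate the mice almost perfectly. Correlation between NMR bins reduces the number of independent chances, yet hundreds probably remain. Accuracy around 90% or higher is therefore quite plausible with no tumour effect, and modest individual differences are just what we would see. Using only two components and randomising run order do not prevent this.

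We should explain 19 of 20 as an inflated estimate that selection alone could produce, and identify no bins on its strength. We need to repeat the scaling and the choice of 30 inside every fold, using only the 19 training mice, then compare that accuracy with the entire procedure run on perhaps 1,000 label permutations. Without a real signal, accuracy will fall to around chance. If it survives, we should first identify bins that recur across folds, agree with other peaks from the same molecule and persist under probabilistic quotient normalisation, then confirm them in new mice.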